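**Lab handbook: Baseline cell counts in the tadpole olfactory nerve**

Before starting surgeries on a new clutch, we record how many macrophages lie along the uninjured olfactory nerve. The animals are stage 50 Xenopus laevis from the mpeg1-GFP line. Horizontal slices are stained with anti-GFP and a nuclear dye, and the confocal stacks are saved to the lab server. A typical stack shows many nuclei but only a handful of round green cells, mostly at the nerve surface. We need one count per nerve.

Count the green cells as usual. A similar picture is misleading when sox10-GFP is used to count olfactory ensheathing cells. That reporter shows a few round cells of unknown identity, even with anti-GFP, whereas vimentin reveals roughly 300 fusiform cells. These animals carry mpeg1-GFP, however, and the target is macrophages. The reporter suits the question, so no vimentin stain is needed.

1. **Confirm that each stack spans the nerve's full thickness.** Macrophages tend to sit at the surface, so a clipped top or bottom can remove much of the count.
2. **Mark the same boundaries in every animal.** Exclude the olfactory epithelium and bulb, because cells in those tissues would inflate the total.
3. **Step through the optical planes with consistent display settings.** A projection can merge cells that lie above one another.
4. **Score each green cell body that contains a nucleus once.** This keeps debris and stray processes out of the tally and prevents double counting between planes.
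5. **Inspect doubtful cells in cross-section.** A cell in neighboring tissue can appear to touch the nerve when viewed from above.
6. **Record the total with the animal, side, and stage.** Expect only a few cells per nerve. Keep the individual values, because one extra cell makes a large proportional difference.
7. **Report the result as mpeg1-GFP-positive macrophages per nerve.** Naming the line matters because shape and position alone would not distinguish them from sox10-GFP-positive cells.

The expected numbers rest on limited material, and other labs have had mixed results with markers in this nerve. Check the pattern in a few animals from your clutch before adopting it as the baseline.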